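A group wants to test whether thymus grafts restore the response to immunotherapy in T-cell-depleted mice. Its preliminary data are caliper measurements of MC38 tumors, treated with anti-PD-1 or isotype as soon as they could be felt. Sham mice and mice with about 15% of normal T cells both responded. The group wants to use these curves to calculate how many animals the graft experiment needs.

The usual calculation takes its effect size from the existing curves, but these may contain no deficit for a graft to repair.

Suppose, as a simplified model, that blockade controls a tumor when T-cell supply S exceeds demand D. Hosts then differ only when

S(depleted) < D < S(sham).

Just-palpable tumors can put D below both supplies, so both hosts respond. Advanced tumors may put it above both. Chemoradiotherapy probably releases antigen and makes T-cell expansion limiting, allowing shams alone to meet demand.

Find that window first. Laboratories disagree about whether larger MC38 tumors respond, so pilot anti-PD-1 against isotype in both hosts at several sizes, including 100–200 mm³. If advanced tumors resist even in shams, give every arm 12 Gy locally and 4 mg/kg cisplatin at 100–150 mm³, then antibody 2, 5 and 8 days later. Evidence for this regimen is thin, so confirm that only shams benefit.

Estimate the host × treatment × time interaction on log volume in a mixed model. Power the graft experiment to detect recovery of a worthwhile fraction of that deficit.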